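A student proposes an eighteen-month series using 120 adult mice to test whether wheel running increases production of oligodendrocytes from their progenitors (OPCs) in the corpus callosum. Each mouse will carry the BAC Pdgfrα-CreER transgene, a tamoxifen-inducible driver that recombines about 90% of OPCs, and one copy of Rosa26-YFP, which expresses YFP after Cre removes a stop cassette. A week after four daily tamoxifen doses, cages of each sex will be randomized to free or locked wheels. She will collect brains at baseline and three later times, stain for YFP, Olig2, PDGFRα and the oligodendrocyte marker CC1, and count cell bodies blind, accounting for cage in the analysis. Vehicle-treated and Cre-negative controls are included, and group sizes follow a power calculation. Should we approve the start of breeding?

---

What she will eventually write down is a count of callosal cell bodies positive for YFP, Olig2 and CC1. To enter that count, a progenitor must recombine, it or its descendants must differentiate, and the resulting cell must survive and remain detectable. I want to see whether running could alter that tally without adding oligodendrocytes.

Unequal labelling would do it, but tamoxifen comes a week before randomization, so both groups start alike. Any lingering drug has little room to matter when about 90% of OPCs are already labelled, and that coverage also makes an unrepresentative subset unlikely. Leaky recombination would show in the vehicle controls, while baseline brains capture cells that differentiated before the wheels were assigned.

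Might she count the wrong cells? I know that Pdgfrα is also expressed by perivascular and meningeal fibroblasts, and that CC1 can stain some astrocytes. Requiring YFP, Olig2 and CC1 together, with PDGFRα identifying the remaining progenitors, largely disposes of both problems. Might she miss the right ones? Rosa26-YFP is a modest reporter that shows myelin sheaths poorly, but it stays on after differentiation, and she is staining for it and counting cell bodies. That limitation does not touch her measurement.

I also wonder whether the genetic tools could change the biology. A knock-in driver that disrupted Pdgfrα might alter progenitor behaviour, but this BAC transgene leaves both native copies intact. Any effects of tamoxifen or Cre are shared by runners and controls.

Survival is the last link. Many newly differentiating oligodendrocytes normally die, so running could raise the count by rescuing them as well as by prompting more differentiation. Either route yields more new oligodendrocytes from OPCs, however, and that net production is what she is asking about. Locked wheels control for the object in the cage, and her analysis respects the cage as the randomized unit.

I find nothing here that justifies delaying or enlarging the study, and I am fairly sure it will give an interpretable answer. I would approve the start of breeding.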